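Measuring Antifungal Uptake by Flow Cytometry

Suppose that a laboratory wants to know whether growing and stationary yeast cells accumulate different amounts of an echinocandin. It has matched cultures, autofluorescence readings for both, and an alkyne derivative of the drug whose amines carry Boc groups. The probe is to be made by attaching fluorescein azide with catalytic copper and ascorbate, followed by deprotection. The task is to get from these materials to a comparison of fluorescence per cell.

The comparison depends on the dye actually being attached, so the coupling should contain a copper ligand from the beginning. Even a protected echinocandin can remain wholly unreacted without one. The likely cause is sequestration of the catalyst by its many hydroxyl and amide groups. This explanation is unproven and experience varies between laboratories, so pilot the reaction with and without ligand.

Combine the alkyne (8 mM in DMF, under argon) with two equivalents of azide. Reasonable trial loadings are 0.2 equivalents of copper(I) iodide premixed with 0.2 of 2,2′-bipyridine, plus 0.4 of sodium ascorbate. Sample after two hours at room temperature, heating sluggish reactions to 60°C. Proceed only when LC-MS shows alkyne giving way to a dye-bearing peptide of the summed mass.

Isolate this by C18 chromatography, remove Boc with 1:3 concentrated hydrochloric acid and isopropanol (two hours, room temperature), and chromatograph again. Both cultures can then receive equal doses of verified probe, and their median signals can be compared after subtracting autofluorescence.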